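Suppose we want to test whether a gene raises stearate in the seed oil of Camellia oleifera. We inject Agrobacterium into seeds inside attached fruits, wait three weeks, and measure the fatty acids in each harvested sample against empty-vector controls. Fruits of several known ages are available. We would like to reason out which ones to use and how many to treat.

Harvested oil combines an amount A made before expression with an amount B made afterward. If the gene shifts stearate in new oil by d, the observed shift is approximately d × B/(A + B). Taken alone, this favors the youngest fruits.

However, a measurement exists only if the seed survives. With survival to harvest s and expression among survivors e, injecting N fruits yields N × s × e samples. Obtaining n therefore requires N = n/(s × e), which grows without limit as s approaches zero.

Castor approaches that limit when injected 20–30 days after pollination. Around day 40, synthesis is fastest, so B remains useful, while s is roughly 0.4–0.5 even with diluted cells and a pressure vent. Later, s improves but B dwindles.

Those values are approximate and do not establish camellia's. Estimate s and e by injecting several ages across oil filling and waiting the whole three weeks, because earlier scoring inflates s. Choose the youngest age with an affordable N. Match controls by age and compare their survival, since selective loss can bias the observed shift.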